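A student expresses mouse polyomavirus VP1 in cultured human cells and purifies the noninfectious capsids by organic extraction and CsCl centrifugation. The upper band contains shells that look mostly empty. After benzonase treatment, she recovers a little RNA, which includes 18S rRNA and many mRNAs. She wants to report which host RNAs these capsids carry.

1. Does surviving benzonase make these RNAs cargo?

No. Cellular complexes can band beside capsids and may shield RNA themselves.

2. What comparison identifies candidates?

She should process equally many capsid-free cells identically, collecting the same gradient position even without a visible band. Dividing capsid counts per million by mock counts per million gives enrichment. Eightfold, with adjusted p below 0.01 across replicates, is a reasonable starting threshold.

3. How should she report plentiful but unenriched 18S reads?

They are indistinguishable from background, which leaves nonselective capture possible. RT-qPCR on equal fraction volumes checks whether the amounts differ.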